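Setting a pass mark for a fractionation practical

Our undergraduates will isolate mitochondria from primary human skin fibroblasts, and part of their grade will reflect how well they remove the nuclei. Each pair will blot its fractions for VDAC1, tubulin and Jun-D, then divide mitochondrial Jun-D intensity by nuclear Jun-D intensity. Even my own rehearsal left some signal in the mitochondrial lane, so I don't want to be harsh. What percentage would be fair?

No Jun-D percentage would be fair, because you could be penalizing students for the cells' biology. Jun-D and c-Jun can be genuine mitochondrial proteins, and primary fibroblasts are among the cells with evidence of Jun binding to mitochondrial DNA. How much belongs there is unknown, so there is no defensible threshold.

Grade on histone H3 instead. Have each pair load 15 µg per fraction, halt the gel with the dye still on it, and blot onto 0.2 µm membrane to catch this 17 kDa band. Require a strong H3 signal from the nuclei as the positive control. Give full credit for mitochondria with enriched VDAC1, only faint tubulin and essentially no H3 after prolonged exposure, regardless of Jun-D. Pairs with evident H3 should redo the nuclear spin or use a lighter hand with the homogenizer.

Your particular fibroblasts may differ from others, so try H3 on your rehearsal samples first. They may already be clean. Also remind the class that these three markers do not reveal contamination by endoplasmic reticulum.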